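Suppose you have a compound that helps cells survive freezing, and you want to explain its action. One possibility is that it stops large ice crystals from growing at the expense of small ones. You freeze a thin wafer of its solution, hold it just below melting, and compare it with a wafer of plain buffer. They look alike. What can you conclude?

You know only that the compound showed no activity by itself. Cells can change its behavior, and your wafers contained none. So make two more, holding equal numbers of cells at your freezing density, one with the compound and one without. Replicate all four, and divide treated grain size by untreated grain size within each pair. If the ratio with cells falls clearly below both one and the cell-free ratio, you have found inhibition that might aid survival. We do not know how common this is, so check your own mixture before rejecting the mechanism.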